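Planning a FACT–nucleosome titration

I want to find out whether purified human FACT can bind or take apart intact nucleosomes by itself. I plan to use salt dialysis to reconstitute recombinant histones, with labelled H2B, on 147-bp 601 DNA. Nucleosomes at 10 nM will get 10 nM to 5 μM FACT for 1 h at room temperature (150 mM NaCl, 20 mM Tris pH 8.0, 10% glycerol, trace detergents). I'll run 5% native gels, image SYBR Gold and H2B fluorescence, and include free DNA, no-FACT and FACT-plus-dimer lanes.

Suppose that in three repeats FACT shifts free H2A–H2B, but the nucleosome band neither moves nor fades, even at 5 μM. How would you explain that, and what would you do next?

I'd start with what FACT needs to grip. It recognises histone surfaces that DNA covers in a fully wrapped nucleosome, including the DNA-binding face of H2A–H2B. Shifting free dimers while ignoring nucleosomes fits that well, and the dimer shift shows that the preparation has binding activity.

Could the unusually stable 601 sequence be hiding something? It might suppress the unwrapping that FACT exploits. But 5 μM is a 500-fold excess, and if I could detect 10% binding, no shift implies an apparent dissociation constant above roughly 45 μM. Natural DNA would have to improve binding about tenfold or more just to give half occupancy at the top concentration. That is conceivable for a loosely wrapped particle, but ordinary nucleosomes bury the same surfaces, so I doubt sequence is the main explanation.

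I also wonder about complexes falling apart in the gel. I can't exclude fleeting contacts, but lasting disassembly would deplete the nucleosome band and release labelled H2B, and neither is expected to go unnoticed here.

I'd conclude that human FACT alone neither stably binds nor appreciably dismantles these intact nucleosomes under these conditions, most likely because its binding sites are covered. Next I'd expose those sites, repeating the titration with tetrasomes with and without added H2A–H2B, hexasomes, and particles on shortened DNA, keeping intact nucleosomes alongside. I'd expect shifts with the partly unwrapped, dimer-containing particles. A 5S nucleosome would be a useful secondary test of how far the result generalises.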